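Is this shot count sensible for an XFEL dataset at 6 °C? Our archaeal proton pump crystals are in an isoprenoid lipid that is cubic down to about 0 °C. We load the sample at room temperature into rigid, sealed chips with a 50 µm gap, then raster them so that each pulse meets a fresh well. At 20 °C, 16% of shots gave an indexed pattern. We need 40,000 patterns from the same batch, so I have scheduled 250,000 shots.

Yes, that is sensible. Temperature can upset such estimates when cubic phase is extruded as a free stream. There, cold lipid can stiffen, widen and form lumps instead of breaking off, roughly doubling hits and giving more indexed frames despite extra overlaps.

Your sample sits in a rigid 50 µm gap, so the beam path and crystals per shot stay essentially the same. Divide the target by the known yield as usual: 40,000/0.16 = 250,000 shots. Add your normal reserve and watch the count on the first chip.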